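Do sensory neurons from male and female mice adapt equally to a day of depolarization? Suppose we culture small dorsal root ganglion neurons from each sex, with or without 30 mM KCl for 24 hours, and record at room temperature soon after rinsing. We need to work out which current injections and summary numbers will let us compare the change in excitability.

One would naturally begin with the smallest step that fires each cell. But that number describes only the first spike to an abrupt input, and KCl usually leaves it without a clear shift. What changes is firing to gradual input and to strong sustained input, so we must supply both.

Hence each cell receives 1 s ramps and steps from −60 mV, in 10 pA increments to 1 nA. Since the spike deficit emerges at three and four times step rheobase, we count at all multiples from one to four.

A finite ramp series also produces failures. If such a cell spikes to steps, it is viable, and dropping it removes one of the least excitable cells. Let f be the fraction failing and R the mean ramp rheobase of responders. Scoring failures at the limit gives:

Group mean = (1 − f) × R + f × 1 nA.

KCl raises both f and R, so R alone captures only part of the effect, while the combined mean depends on our chosen limit. We will therefore compare treatment effects between sexes on f, R, the combined mean and the spike counts.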